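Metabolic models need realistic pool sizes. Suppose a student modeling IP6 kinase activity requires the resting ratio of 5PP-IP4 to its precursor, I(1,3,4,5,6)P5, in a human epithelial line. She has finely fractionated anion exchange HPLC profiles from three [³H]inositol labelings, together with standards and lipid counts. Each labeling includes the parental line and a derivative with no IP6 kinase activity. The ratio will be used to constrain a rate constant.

The raw 5PP-IP4 peak would inflate the numerator. Although it can be mostly IP6K-dependent at rest, an unidentified species appears to co-elute and persists in null cells. First exclude the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, whose rise in those cells would exaggerate the correction. Then calculate R, the null-to-parental ratio of lipid-normalized counts at the 5PP-IP4 position. Multiply the parental peak by 1 − R before dividing by precursor counts. This assumes equal contamination in both lines. Support comes from a single cell line, so calculate R for every labeling instead of borrowing a value.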